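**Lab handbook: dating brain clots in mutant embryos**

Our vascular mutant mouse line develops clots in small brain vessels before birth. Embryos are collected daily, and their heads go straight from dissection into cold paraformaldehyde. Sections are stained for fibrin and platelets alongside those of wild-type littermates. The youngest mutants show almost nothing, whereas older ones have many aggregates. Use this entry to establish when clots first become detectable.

A hasty report would blame the nearly empty early sections on washout.

1. Check how the tissue was collected. Flushing vessels can remove mobile early coagula and delay apparent onset, but these heads went directly into fixative. Ordinary section scoring applies.
2. Count discrete fibrin-positive or platelet-positive aggregates, because diffuse staining may just reflect retained blood.
3. Compare embryos with littermates fixed equally promptly, since blood can clot after death.
4. Report the youngest age with an excess as first detectable clotting. No extra preparation is needed, because nothing was flushed out.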